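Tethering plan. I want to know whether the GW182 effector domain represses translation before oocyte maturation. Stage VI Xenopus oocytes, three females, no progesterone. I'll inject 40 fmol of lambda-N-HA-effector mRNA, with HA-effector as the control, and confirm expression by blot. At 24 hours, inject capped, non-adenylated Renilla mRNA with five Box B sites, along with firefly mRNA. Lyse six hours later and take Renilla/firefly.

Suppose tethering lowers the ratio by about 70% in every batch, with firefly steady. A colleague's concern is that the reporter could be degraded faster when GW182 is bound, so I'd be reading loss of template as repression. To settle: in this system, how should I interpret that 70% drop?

Let's start with where the decay worry comes from. GW182 tethering was worked out largely in cultured fly and mammalian cells, where recruiting CCR4–NOT removes the poly(A) tail, and decapping and exonucleases then destroy the message. That route needs a tail to remove or, failing that, active decapping.

Do we have either? Our reporter has no tail, and stage VI oocytes have very little decapping activity. They normally store short-tailed messages intact, and capped, non-adenylated RNA generally survives well over six hours. GW182 can still repress such RNA, because CCR4–NOT also recruits translational inhibitors such as DDX6.

Now let's size the decay we would need. Luciferase accumulates from injection onward, so with steady translation and stable enzyme, losing 70% of the signal requires a tethered reporter half-life of roughly 1.3 hours. Only about 4% would remain at lysis, which is implausible here. General toxicity doesn't fit either, since firefly is steady and our control expresses the same effector.

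So we should read the drop as translational repression by the tethered domain, requiring neither a poly(A) tail nor maturation. For direct confirmation, we can compare Renilla/firefly RNA at six hours by random-primed RT-qPCR, expecting similar levels in both groups.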